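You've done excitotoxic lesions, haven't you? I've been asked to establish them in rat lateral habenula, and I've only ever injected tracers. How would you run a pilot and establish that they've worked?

I haven't done surgery myself, but I'd pilot ibotenate at 10 mg/ml in phosphate buffer, pH 7.4, comparing 100, 150 and 200 nl in two or three rats each. Inject unilaterally with vehicle opposite, then confirm the best dose bilaterally. Quinolinate at about 0.12 M is a good alternative if ibotenate gives patchy lesions.

For a 300 g rat, start around AP -3.6 and ML 0.7 mm from bregma, 4.7 mm below dura, and check with dye first. Angling 10 degrees, with recalculated coordinates, helps avoid the sagittal sinus. Use your tracer pipettes, inject at 20 to 50 nl/min and wait ten minutes to limit reflux into the hippocampus. If either end of the nucleus survives, split the volume between two sites about 0.5 mm apart.

Unlike tracers, excitotoxins can cause seizures, so monitor recovery for several hours and agree a diazepam plan with your vet. Use isoflurane, since ketamine blocks NMDA receptors and can shrink lesions.

Perfuse at seven to ten days and stain adjacent series for NeuN and Nissl. Trace on NeuN, since glia blur Nissl borders and can make lesions look smaller. Success means neuronal loss with gliosis through most of the lateral habenula, largely sparing the medial habenula, hippocampus and underlying thalamus. Set your criterion beforehand, say 70% loss, and score blind. Measure surviving tissue against the control side, because shrinkage makes lesions look smaller.

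If you have 7 T MRI, absent T2 brightness an hour after infusion can flag failures, though bright oedema overstates lesion size. This applies to NMDA and may not hold for your setup, so check against pilot histology before excluding rats.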